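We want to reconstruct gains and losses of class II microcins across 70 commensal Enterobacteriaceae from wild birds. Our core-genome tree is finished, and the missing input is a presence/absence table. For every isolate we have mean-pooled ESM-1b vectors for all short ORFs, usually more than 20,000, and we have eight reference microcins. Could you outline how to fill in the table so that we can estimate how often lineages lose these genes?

The customary route is to take the best cosine matches and enter zero when none looks right, but cosine can miss a divergent microcin with every reference in a genome-sized search. Your reconstruction could then count those misses as gene losses.

Build the table from Manhattan distances instead. For reference q and ORF x, compute Σ|qᵢ − xᵢ| on vectors that have never been normalized, and examine the smallest values. Euclidean distance is a fair substitute, provided you skip unit scaling, which makes its ranking identical to cosine's.

Reports from other groups are mixed, so validate this before scoring any bird isolate. With self-matches removed, known microcins should recover each other in the top five against complete genomes.

Score presence only after checking a hit's double-glycine-type leader and neighboring export genes, because false positives are common. Score "not detected" only with the validated pipeline. Search separately for the peptidase-containing ABC exporter, and code isolates with an exporter but no candidate as unknown. Then fit your gain and loss model.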